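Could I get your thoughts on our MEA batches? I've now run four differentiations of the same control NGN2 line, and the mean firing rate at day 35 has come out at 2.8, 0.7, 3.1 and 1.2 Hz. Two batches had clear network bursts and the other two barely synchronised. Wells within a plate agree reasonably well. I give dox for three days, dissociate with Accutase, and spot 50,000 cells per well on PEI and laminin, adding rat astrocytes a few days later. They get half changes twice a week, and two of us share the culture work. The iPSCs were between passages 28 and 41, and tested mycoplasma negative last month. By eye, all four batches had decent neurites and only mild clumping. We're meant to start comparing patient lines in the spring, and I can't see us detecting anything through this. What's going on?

My best bet is the astrocytes, followed by the number of neurons surviving replating. Agreement within plates points to something shared by each batch, and both strongly affect synchrony. Use one frozen astrocyte lot at a fixed passage, dose and day, and standardise Accutase time and live counts. Next is feeding, which shifts firing for hours, so always record 24 hours afterwards. Uneven induction is also possible, so start from one bank within a narrow passage range.

First, line up the four runs against astrocyte prep, viability, operator, passage and time since feeding. Then reopen the recordings. Fewer active electrodes suggests poor survival or coverage, while normal coverage with weak synchrony suggests astrocytes or slower maturation. If you still have a quiet plate, see whether it catches up by day 49.

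Next, freeze large lots of day 3 neurons and cross two neuron lots with two astrocyte preps on one plate, with each of you plating every combination. That separates the cells from the handling.

Some variation will remain, so in spring put patient and control lines, ideally isogenic, on every plate across at least three or four differentiations. Analyse with batch as a blocking factor, and set control acceptance criteria beforehand. Differences within plates can be detectable even when the baseline moves this much.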